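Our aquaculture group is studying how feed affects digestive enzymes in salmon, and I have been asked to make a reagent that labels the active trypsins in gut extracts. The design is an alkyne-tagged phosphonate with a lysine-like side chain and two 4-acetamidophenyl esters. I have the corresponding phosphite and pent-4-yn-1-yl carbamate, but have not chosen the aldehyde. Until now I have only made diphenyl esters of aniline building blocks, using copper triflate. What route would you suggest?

Use 5-azidopentanal as your aldehyde and reveal the amine last. Boc serves well enough for anilines, but this chain cyclises when it carries one Boc group, and fitting two leaves you with a condensation yield of 5% at best. Phthalimide is a poor fallback, since the hydrazine used to remove it can cleave phosphonate esters. An azide avoids these problems and can bring the condensation to around 60–70%.

Begin by heating 5-bromopentan-1-ol and sodium azide in water for 18 hours at 80 °C. Take the product into ether and wash away all inorganic azide before it meets acid, copper or dichloromethane. Because small organic azides may explode, work with small quantities behind a shield and never purify them by distillation.

Next, treat the azido alcohol with Dess-Martin periodinane in dichloromethane, letting it warm from 0 °C to room temperature during a 4-hour reaction.

For the Birum-Oleksyszyn condensation, change your usual catalyst. Copper(II) triflate in dichloromethane suits triphenyl phosphite, whereas your 4-acetamidophenyl phosphite calls for boron trifluoride etherate in acetonitrile. Stir the aldehyde, carbamate and phosphite under those conditions for 16 hours at room temperature.

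To free the amine, give the purified product about 72 hours at room temperature with polymer-supported triphenylphosphine in THF. Water is needed to convert the iminophosphorane into the amine. Remove the resin by filtration. The infrared azide band should have gone, while NMR and mass spectra should still show the alkyne and both aryl esters.

There is little precedent for the yield, and your ester may give less. Rehearse every stage, including the reduction, then divide the moles you need by the product of your fractional yields.

Finally, characterise binding to a representative trypsin by progress curves and jump dilution, since labelling does not establish irreversibility. Run inhibitor-pretreated gut extract alongside your samples.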